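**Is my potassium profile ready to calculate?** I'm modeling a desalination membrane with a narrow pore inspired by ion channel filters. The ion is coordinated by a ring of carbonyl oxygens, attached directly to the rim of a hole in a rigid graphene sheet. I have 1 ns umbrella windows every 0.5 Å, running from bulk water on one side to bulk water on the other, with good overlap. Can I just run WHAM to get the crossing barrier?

Yes, go ahead with WHAM on the ion's axial position.

In a protein filter, I would hesitate. There the carbonyls belong to residues whose side chains can reshape the site through the backbone, even while facing away from the ion. Infrequent rotamer changes can remove a stable state from a short-window profile without spoiling the overlap. You would then make a map with each rotamer restrained and calculate torsional profiles at fixed ion occupancies.

Your oxygens sit directly on a rigid sheet. There are no side chains to rotate and no backbone to respond, so you have nothing of that kind to restrain.

Drop the equilibration frames, supply the window centers, force constants and temperature, and solve for one profile. Set bulk water to zero and measure the peak, stating any lateral restraint you used. Get error bars by block averaging, and compare early and late data for drift. With identical solutions on both sides and no applied field, the two bulk plateaus should match within error.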